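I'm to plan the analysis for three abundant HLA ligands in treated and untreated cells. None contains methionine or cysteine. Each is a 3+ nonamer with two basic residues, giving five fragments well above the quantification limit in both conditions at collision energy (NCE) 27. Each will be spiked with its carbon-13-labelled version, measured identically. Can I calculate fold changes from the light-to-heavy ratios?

Oxidation is little concern without sulfur-containing residues. A common setting does give me pause, since it penalizes whatever works best elsewhere, as a standard calcium level does to a modified yeast polysaccharide in a binding assay.

These ions have more charges than Arg, Lys and His, so they could peak in the mid-teens, even on the fifth fragment, perhaps ten units below their 2+ forms. A spare proton is probably why. Ranked against other peptides, they might be underrated.

But that bias needs competitors with different optima. I'm dividing each peptide by its isotopic twin, which fragments the same way, so any loss cancels, and signal is ample. I'll keep 27, sum the same five fragments for light and heavy, and compare the ratios between conditions.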